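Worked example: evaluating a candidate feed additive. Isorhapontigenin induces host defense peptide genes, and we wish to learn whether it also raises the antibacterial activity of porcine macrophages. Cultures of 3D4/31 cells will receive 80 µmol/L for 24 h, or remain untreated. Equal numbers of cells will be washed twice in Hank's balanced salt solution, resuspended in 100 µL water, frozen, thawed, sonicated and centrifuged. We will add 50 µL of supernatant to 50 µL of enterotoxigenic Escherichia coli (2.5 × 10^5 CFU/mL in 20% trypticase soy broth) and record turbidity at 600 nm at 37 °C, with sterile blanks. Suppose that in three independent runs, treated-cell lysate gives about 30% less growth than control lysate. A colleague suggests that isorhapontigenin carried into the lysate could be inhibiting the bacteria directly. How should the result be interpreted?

The result supports the conclusion that isorhapontigenin increases the antibacterial activity of the macrophages' soluble contents. Direct inhibition by carried-over compound is very unlikely to account for it.

The colleague's suggestion can be judged from the dilutions. If each wash leaves a few percent of the preceding liquid, two washes reduce the original 80 µmol/L to roughly 0.1 µmol/L or less. Compound inside the cells is the larger source. A million cells, as an illustrative number, occupy roughly 2 µL, which becomes 100 µL of lysate and is then diluted twofold with bacteria. Cells containing 80 µmol/L would therefore contribute about 0.8 µmol/L to the assay. Even tenfold accumulation, with nothing lost to washing, metabolism or the discarded pellet, would give only about 8 µmol/L, or 2 µg/mL. Stilbenes of this kind are weak inhibitors of E. coli and generally require hundreds of micromoles per litre to restrict its growth appreciably.

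Equal cell numbers and identical processing make the two lysates comparable, and the effect recurs in three independent runs. We can therefore report that treatment with 80 µmol/L for 24 h yields 3D4/31 lysates that allow about 30% less growth of enterotoxigenic E. coli than control lysates. This is consistent with the induction of host defense peptides, although the assay does not identify which cellular molecules are responsible.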